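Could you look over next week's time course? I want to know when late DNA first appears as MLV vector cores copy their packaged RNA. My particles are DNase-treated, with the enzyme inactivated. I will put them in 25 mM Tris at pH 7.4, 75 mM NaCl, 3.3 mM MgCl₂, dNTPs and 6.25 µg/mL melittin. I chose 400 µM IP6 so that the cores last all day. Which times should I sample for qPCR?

Fix the reaction before choosing times, or late DNA may barely appear at all. Your cores should survive, but efficient copying also takes millimolar ribonucleotides, and generous IP6 cannot replace them.

1. Add neutralized ATP to a final 6.7 mM. This is the change that matters most. CTP at the same level is an alternative, whereas GTP and UTP stabilize cores without supporting full synthesis.
2. Bring IP6 down to 40 µM. Above about 160 µM you recover more cores but get less DNA.
3. Keep your magnesium, and use 52 µM dATP, 60 µM dCTP, 46 µM dGTP and 80 µM dTTP.
4. Incubate separate tubes at 37 °C for 0, 2, 4, 6, 8 and 10 hours. Column-purify each and measure early, intermediate and late DNA.
5. At 10 hours, include single omissions of ATP, IP6, melittin and dNTPs, plus a tube with AZT triphosphate. All should read much lower.

Support for the ribonucleotide effect is limited to one buffer system, so let the ATP omission tell you how strongly your preparation depends on it.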